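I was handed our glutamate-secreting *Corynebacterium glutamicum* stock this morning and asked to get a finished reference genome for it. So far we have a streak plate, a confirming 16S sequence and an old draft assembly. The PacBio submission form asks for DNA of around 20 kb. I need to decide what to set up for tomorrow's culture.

Beads could leave me with 2–8 kb, and plain detergent probably won't open these cells. I'll borrow Zymolyase 100T: there's no yeast glucan here, but the preparation contains protease too. I'll treat the pellet from 25 ml with 30 units in 2 ml of buffer (2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A). Thirty minutes at 50°C, then three hours at 37°C, should release roughly 20 kb DNA. Evidence is sparse, so I'll purify gently and run it beside a no-enzyme control on a gel.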